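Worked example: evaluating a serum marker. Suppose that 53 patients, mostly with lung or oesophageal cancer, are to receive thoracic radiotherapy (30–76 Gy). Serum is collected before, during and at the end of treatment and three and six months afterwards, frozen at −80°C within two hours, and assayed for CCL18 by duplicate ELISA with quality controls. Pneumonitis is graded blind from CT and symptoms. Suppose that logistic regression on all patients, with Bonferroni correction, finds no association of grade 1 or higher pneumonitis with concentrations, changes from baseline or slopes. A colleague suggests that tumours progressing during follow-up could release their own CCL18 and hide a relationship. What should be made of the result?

Let's ask what the colleague's mechanism would need to do. Tumour-associated macrophages can release CCL18, so progression could raise serum levels. To erase a strong association, though, it would have to add a large signal in many patients, or preferentially in those without pneumonitis.

Now we draw the timeline. Progression during follow-up would mainly affect the three- and six-month samples, and the slopes that include them. The samples taken before, during and at the end of treatment largely precede it, and those are the ones we would need for prediction. They show no association either. Progression might blur the late values, but it is an unlikely explanation for a null result throughout. Besides, a usable marker must work in patients whose tumours sometimes progress.

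We should also size up the sensitivity. With 53 patients and Bonferroni correction, we could miss a modest association, and grade 1 includes purely radiographic changes, so we learn less about severe pneumonitis.

We therefore take the result as it stands: serum CCL18 showed no detectable association with grade 1 or higher pneumonitis, and these data do not support its use as a marker. We would report odds ratios with confidence intervals and keep all patients in the main analysis. Excluding those who progressed is an optional check, unlikely to change the conclusion.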